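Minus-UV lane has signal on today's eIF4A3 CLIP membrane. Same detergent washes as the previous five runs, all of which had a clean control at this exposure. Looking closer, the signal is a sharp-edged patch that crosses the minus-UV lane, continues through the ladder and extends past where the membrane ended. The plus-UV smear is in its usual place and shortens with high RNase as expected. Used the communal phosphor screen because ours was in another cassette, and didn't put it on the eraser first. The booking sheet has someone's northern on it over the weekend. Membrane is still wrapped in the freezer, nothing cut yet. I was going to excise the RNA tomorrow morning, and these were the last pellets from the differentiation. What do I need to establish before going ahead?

You need to establish that the patch belongs to the screen, and it almost certainly does. Signal from your samples can't extend beyond the membrane, and a sharp-edged shape on an unerased screen fits a ghost of the weekend's northern. One clean re-exposure should settle it in time for tomorrow.

1. Save today's scan, then erase a screen fully, preferably your own, and scan it empty to confirm that it is blank.
2. Check the outside of the wrap and the cassette with a Geiger counter, away from the membrane itself, as contamination there is the next likeliest cause. Rewrap in fresh film and use a clean cassette.
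3. Re-expose today for at least as long as before, adding radioactive or phosphorescent alignment marks as appropriate for your imager. Keep the membrane cold and out of the freezer no longer than necessary. Film at minus 80°C is a good alternative if no clean screen is free.
4. Compare with your previous runs at the same display settings. You want the patch gone, the minus-UV lane clean, and the plus-UV smear still present and responding to RNase.

If that is what you see, go ahead and cut, using a full-size print of the new image as your mask. Take your usual region from the low-RNase lane, and carry the matching minus-UV piece through the library prep as a background check.

If the patch appears on the empty screen even after a second erase, the screen is probably contaminated, so use another and tell whoever looks after it. In the unlikely event that a real, lane-shaped signal remains in the minus-UV control, quantify it over the region you plan to cut. If it is faint relative to plus-UV, I'd still proceed and sequence both.

The RNA will keep on the frozen membrane for a few more days, so there is no need to cut from a doubtful image if the re-exposure runs late.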